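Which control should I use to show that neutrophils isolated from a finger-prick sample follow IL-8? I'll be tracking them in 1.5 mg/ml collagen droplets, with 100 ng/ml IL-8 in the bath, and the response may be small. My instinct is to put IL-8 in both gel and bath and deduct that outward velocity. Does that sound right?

**Accepted answer:** That deduction could wipe out a small response, because neutrophils head slightly outward under uniform IL-8 too. Adsorption might be creating a real gradient, or it might be a bias you should deduct. Neither has been confirmed.

Keep that control for comparing speed with no-IL-8 droplets, and show its drift on its own. Read direction against no-IL-8 droplets and ones with IL-8 just in the gel. If your answer hinges on the control, call it chemotaxis only when those last cells reliably move inward, and otherwise leave it unresolved.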